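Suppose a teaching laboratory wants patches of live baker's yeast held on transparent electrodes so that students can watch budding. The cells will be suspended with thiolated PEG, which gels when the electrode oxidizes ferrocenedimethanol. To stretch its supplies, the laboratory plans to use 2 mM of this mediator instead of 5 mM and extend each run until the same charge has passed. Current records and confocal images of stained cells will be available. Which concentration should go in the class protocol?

Begin with 5 mM, which is known to trap yeast, and make any reduction depend on the rinsed gel. Charge measures oxidation at the electrode, and equal amounts need not immobilize equal numbers of cells. With *E. coli*, entrapment is strong at 5 mM and weak at 2 mM, even when the run is extended to match the charge. Whether yeast shares this failure is unknown, so test it directly.

Prepare the same yeast suspension at both concentrations. Include 0.1% of the PEG with a fluorescent label that contrasts with the cell stain, since cell positions cannot reveal empty gel. Allow the same interval between loading and deposition, because cells settling onto an electrode can greatly increase the number caught. Deposit at 5 mM, note the charge, and run the 2 mM sample to that value. Rinse both, then measure thickness and trapped-cell signal in confocal stacks.

Adopt 2 mM if it matches on both measures. If it falls well short, write 5 mM into the protocol instead of a longer run.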